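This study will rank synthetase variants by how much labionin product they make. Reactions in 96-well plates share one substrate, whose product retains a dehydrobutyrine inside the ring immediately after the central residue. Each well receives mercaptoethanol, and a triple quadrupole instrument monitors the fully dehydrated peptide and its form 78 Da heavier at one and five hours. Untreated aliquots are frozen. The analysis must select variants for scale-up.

Variants will be ranked by labionin detected in hydrolyzed, derivatized aliquots, supported by absent iodoacetamide labeling and suppressed ring fragmentation. We will not reward low thiol uptake. Successful cyclization can activate this dehydrobutyrine, probably by deforming it, so the best wells may become mostly adduct despite the adjacent quaternary center.

We will report adduct/(adduct + unreacted) at both times solely as reactivity. Because activation is documented for only one scaffold, every plate will include verified labionin peptide and a dehydrated linear control to establish its size with our substrate.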